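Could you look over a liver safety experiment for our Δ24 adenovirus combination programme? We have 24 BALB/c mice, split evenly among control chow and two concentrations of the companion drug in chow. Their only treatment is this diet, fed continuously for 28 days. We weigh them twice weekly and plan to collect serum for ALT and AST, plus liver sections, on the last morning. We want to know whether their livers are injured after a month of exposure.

Your terminal collection suits that question. Sampling needs extra care when mice receive Δ24 adenovirus intravenously. Capsid-associated Kupffer cell death can then accompany an enzyme rise near 12 hours, while viral gene expression can bring injury at 48–72 hours, so both windows need a bleed. These animals receive only chow. With neither capsids nor viral genes reaching the liver, those windows have no special meaning here.

Go ahead as follows.

1. Keep the diets available until collection, and record food intake to estimate the dose consumed.
2. Collect blood on day 28 in an order balanced across groups. Note any haemolysis, which can inflate AST.
3. Compare each enzyme by one-way ANOVA with Dunnett's test against control chow, taking logarithms if the values are skewed.
4. Have the sections scored blind, and interpret them alongside enzymes and weights.

Report the findings as liver status after 28 days of the drug alone. When a later cohort receives virus, pilot its sampling times against vehicle, because the viral injury pattern differs among labs.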